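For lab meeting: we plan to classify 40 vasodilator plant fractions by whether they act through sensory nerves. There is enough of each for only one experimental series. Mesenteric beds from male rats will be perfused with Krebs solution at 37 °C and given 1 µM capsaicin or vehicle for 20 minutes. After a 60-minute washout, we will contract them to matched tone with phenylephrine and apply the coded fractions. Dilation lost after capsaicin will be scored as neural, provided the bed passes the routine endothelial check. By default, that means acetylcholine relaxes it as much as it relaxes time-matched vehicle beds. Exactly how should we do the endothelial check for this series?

What we record is a fall in perfusion pressure. A fraction could lose that effect after capsaicin because the sensory nerves no longer respond, or because an endothelial pathway it needs has been impaired. Our check has to separate those explanations.

Matched tone and time-matched vehicle beds take care of unequal constriction and rundown, and an hour's washout should remove most acute capsaicin effects. Acetylcholine can recruit sensory nerves, particularly at high doses, but losing that contribution would tend to fail a healthy bed, so it would not create a false neural score.

The harder problem is what a normal acetylcholine response proves. In the rat mesenteric bed, acetylcholine acts through both nitric oxide and endothelium-dependent hyperpolarisation, and the latter can sustain nearly full relaxation by itself. A bed with impaired nitric oxide signalling could therefore pass. Many plant constituents depend heavily on nitric oxide, so their dilation would disappear in that same bed and we would call them neural. We have no particular reason to expect such injury from 1 µM capsaicin, but the default check cannot exclude it, and we have no material for a repeat.

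Nitroprusside would not settle this, since it bypasses the endothelium. We need acetylcholine with hyperpolarisation blocked. High potassium would also stimulate the sensory nerves, so apamin plus TRAM-34 is cleaner, with indomethacin to remove prostanoids. These drugs could alter responses to the fractions, so they must come afterwards.

The default alone leaves a real, if probably modest, risk of irreversible misclassification. We should keep the routine acetylcholine test before the fractions, then finish each bed with graded, submaximal acetylcholine doses under those three blockers at matched tone, confirming with L-NAME that the remaining dilation is due to nitric oxide. We score a lost response as neural only where that component also matches the vehicle beds.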